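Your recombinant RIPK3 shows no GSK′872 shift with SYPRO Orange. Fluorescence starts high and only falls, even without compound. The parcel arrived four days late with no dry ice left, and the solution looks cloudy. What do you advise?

The protein has most likely thawed and aggregated in transit, and the vial needs replacing. High starting fluorescence that only falls suggests the dye is binding already unfolded protein, leaving no transition for GSK′872 to shift. Please send us the order and lot numbers, the trace and any photos of the vial and packaging so we can pursue a replacement.

If you need to try something meanwhile, spin at 20,000 g for 10 minutes at 4 °C, remeasure the supernatant's concentration and run it without compound. Even if a melting transition appears, use it only for pilot work. Include a well with just buffer and dye, because detergent can also cause high starting fluorescence and would affect the new vial too.

Store the replacement at −80 °C, thaw it on ice and aliquot it on first use. Start with 2 to 5 µM protein and 5× SYPRO Orange in detergent-free HEPES at pH 7.5 with 150 mM NaCl, heating from 25 to 95 °C at 1 °C per minute. Confirm a clear transition, then compare 20 µM GSK′872 with matched DMSO at 1% or less.

If fresh, clear protein also starts high, check its activity and inhibition by ADP-Glo, since some active kinase preparations behave poorly with this dye.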